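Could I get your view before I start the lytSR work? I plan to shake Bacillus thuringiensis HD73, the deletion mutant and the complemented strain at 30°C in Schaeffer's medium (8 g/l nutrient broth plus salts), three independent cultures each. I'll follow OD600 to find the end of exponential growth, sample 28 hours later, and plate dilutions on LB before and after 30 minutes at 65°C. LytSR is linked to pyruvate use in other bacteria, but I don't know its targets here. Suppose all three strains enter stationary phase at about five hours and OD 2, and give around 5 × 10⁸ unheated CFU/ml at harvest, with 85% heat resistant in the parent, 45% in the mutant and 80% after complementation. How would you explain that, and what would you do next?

Your figures correspond to about 4.3, 2.3 and 4.0 × 10⁸ heat-resistant CFU/ml. With matching growth and viable totals, the mutant has about half as many resistant units, so I'd ask whether handling could produce that.

The diluent, tubes and tips can retain these hydrophobic spores, and chains or clumps plate as single colonies. However, heated and unheated aliquots share those steps, and the bias would need to be nearly twofold and specific to the mutant. Similar totals make that unlikely, and a look under phase contrast will check it.

Heating kills vegetative cells but can also activate germination or injure defective spores, while LB must support germination as well as growth. Normal spores tolerate 65°C easily, and the parent's 85% shows that heating and recovery work well. Activation would also tend to raise the heated count. Fragile mutant spores remain possible, but that would itself be a maturation phenotype.

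The medium supplies metals needed for sporulation, and shaking supplies oxygen, but all strains share both. Any antibiotic maintaining the complementing plasmid would be an exception, so omit it from the assay or use empty-vector controls. It would be an unlikely cause of near-complete rescue.

I would therefore read this as LytSR being needed for efficient formation of heat-resistant spores, though not essential for it, with complementation tying the defect to the deletion. It doesn't yet implicate pyruvate or distinguish a delay from a block. Next, count spores over time, out to 48 and 72 hours, and use phase contrast with a membrane stain to see whether cells stall at septation, engulfment or maturation. Follow that with reporters for the corresponding sporulation sigma factors. To find targets, compare early stationary-phase transcripts, including any lrgAB-like genes near lytSR, and measure pyruvate and pH in the medium. Then test whether restoring a candidate's expression rescues sporulation.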